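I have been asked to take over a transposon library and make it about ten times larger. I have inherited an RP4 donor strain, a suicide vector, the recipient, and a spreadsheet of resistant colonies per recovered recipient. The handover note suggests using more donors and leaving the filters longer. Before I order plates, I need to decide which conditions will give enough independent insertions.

My first worry is the spreadsheet's denominator. Dead recipients vanish from it, so the frequency could improve while the library shrinks. Deaths are plausible, too. A natural conjugative plasmid shuts out further mating once it arrives, but this vector has no exclusion gene. A crowd of donors could keep engaging the same cell until it dies.

So I will add trbK, driven by a promoter and ribosome-binding site that my recipient recognises. Leaving it in the donor chromosome would protect no recipients. I will put it within the transposon, remembering that it will persist and could affect fitness or later RP4 matings.

I cannot assume that it works in this host. I need triplicate matings of both vectors at 1:1, 10:1 and the production ratio, with equal recipient inputs and times. After counterselection, I will divide viable recipients by a donor-free count and separately total the edited cells. If donor excess depresses survival and trbK restores it, I have my diagnosis. Only then will I tune the transposase and count unique insertions.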